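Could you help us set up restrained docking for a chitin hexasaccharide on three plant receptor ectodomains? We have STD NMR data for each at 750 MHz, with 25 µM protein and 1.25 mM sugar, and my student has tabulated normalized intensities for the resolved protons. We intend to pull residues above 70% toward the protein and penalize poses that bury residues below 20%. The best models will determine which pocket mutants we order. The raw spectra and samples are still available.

Hold off on the burial penalty until you know why each low value is low. Protons in the pocket can be so broadened by free-bound exchange that they show no STD, even at your ligand ratio. Your rule would push that residue into solvent, pull in a sharper one, and send you after the wrong mutants. Here is the order I recommend.

1. Run the hexasaccharide without protein, keeping buffer, temperature and field unchanged. Treat signals that start out broad as undetermined, and give them no restraints.

2. Lay that spectrum over each receptor's off-resonance spectrum. This matters most. Go through all the assignments for width and height, because your student may have skipped exactly the peaks that collapsed. Include data acquired without a relaxation filter.

3. For receptors showing no marked selective broadening, keep the map, calculated as (I_off − I_on)/I_off relative to the strongest proton. Initial build-up slopes lessen longitudinal relaxation bias, though they cannot bring back lost resonances.

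4. For a receptor that severely broadens specific protons, set aside the whole percentage table and both cutoffs. List the broadened protons as probable participants whose STD cannot be measured, and list those with clear STD alongside them.

5. Judge that receptor's poses qualitatively against both lists. If broadening and STD fall on different residues, allow for several binding registers or domains. A residue has no detected contact only when it remains sharp and gives no STD. Do not convert widths into distance restraints or affinities.

6. Restrict numerical comparisons to receptors that cleared the overlay.

Attributing broadening to exchange is an interpretation, so test it before ordering mutants. Adding more sugar or a competitor should sharpen those peaks, and a different temperature or field should change them. If everything is equally broad, investigate aggregation, viscosity or shimming, since that pattern identifies no contact.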